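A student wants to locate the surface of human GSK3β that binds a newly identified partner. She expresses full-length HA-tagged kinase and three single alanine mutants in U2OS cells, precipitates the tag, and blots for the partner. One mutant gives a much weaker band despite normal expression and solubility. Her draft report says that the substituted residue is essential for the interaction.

Question 1. What alternative has she left open?

Answer. GSK3β is inhibited by phosphorylation at S9. Her substitution might increase this phosphorylation from a distance and weaken binding indirectly. Expression and solubility would not reveal that. Such effects are of unknown frequency, so she needs a direct test.

Question 2. Which experiment separates the explanations?

Answer. After confirming the numbering, she should test wild type, S9A, and all three mutants with and without S9A in one run. She should blot the eight precipitates for HA, partner and phospho-S9, with S9A as the negative control for the phospho antibody. After dividing by precipitated HA, she compares singles with wild type and doubles with S9A, because removing inhibition may itself strengthen binding.

Question 3. When could she keep the word "essential"?

Answer. Binding must be lost on both backgrounds, and misfolding must be excluded. If the single gains phosphorylation and the double binds like S9A, the residue is dispensable and probably influences regulation. An intermediate recovery is compatible with both a regulatory role and a contact.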